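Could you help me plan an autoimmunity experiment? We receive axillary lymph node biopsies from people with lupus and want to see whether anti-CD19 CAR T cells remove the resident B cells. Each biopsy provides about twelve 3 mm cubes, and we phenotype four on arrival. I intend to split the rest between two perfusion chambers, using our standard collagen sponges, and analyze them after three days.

Skip the sponges, because lymphocytes leak from that mount and viability suffers. Encase each chamber's four cubes in 300 µL of 0.5% agarose at 40 °C, let it set, and perfuse. After 24 hours, circulate labeled CAR T cells in one chamber and untransduced cells in the other. Compare live B cells two days later. Tight as the gel's pores are, a few CAR T cells should reach the tissue and produce detectable depletion. Support is slim and may not extend to lupus, so first check retention and viability, and confirm entry in sections.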